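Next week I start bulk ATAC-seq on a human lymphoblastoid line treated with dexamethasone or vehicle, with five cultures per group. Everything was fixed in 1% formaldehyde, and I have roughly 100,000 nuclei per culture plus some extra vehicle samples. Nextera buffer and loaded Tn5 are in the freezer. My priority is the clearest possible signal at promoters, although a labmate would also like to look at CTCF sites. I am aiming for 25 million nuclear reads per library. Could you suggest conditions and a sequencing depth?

I recommend tagmenting at 55 °C. Borrowing the familiar 37 °C would probably leave you with only about two thirds of the transcription start site (TSS) enrichment you could have. This applies because your samples are fixed, and any native samples would score better at 37 °C. In exchange, more reads will be mitochondrial and enhancers will receive slightly fewer. CTCF sites might benefit too, but the evidence is mixed, so promise your labmate nothing.

Begin by resuspending 20,000 permeabilised nuclei in 6.6 µL PBS with 0.04% BSA. Bring the volume to 20 µL with 10 µL 2× Nextera buffer, 2 µL water, 0.2 µL 10% Tween-20, 0.2 µL 1% digitonin and 1 µL Tn5. Give the reaction 30 minutes in a thermocycler at 55 °C, with no agitation.

Next, undo the crosslinks. Pipette in 60 µL of a solution of 0.067% SDS and 1.33 mg/mL proteinase K in 10 mM Tris, pH 8.5. Mix at 1,000 rpm for 15 hours at 65 °C, then clean up the DNA and amplify your libraries.

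Because this recommendation has had limited testing, rehearse it on your extra vehicle samples beside a 37 °C control. Judge three numbers together. The first is TSS enrichment, the height of the aggregate TSS peak divided by coverage 2 kb away. The second is the mitochondrial fraction. The third is the fraction of nuclear reads in an independent or pooled peak set, since peaks called per sample vary with depth. A tie on the third is expected and does not cancel a gain on the first. Look directly at promoter and CTCF coverage as well, and do not pick a winner by its abundance of short fragments.

Finally, calculate depth as 25 million divided by one minus your measured mitochondrial fraction. If half the reads are mitochondrial, 50 million per library is the floor. Process all ten cultures at a single temperature, or shifts in motif accessibility could pass for a steroid response.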